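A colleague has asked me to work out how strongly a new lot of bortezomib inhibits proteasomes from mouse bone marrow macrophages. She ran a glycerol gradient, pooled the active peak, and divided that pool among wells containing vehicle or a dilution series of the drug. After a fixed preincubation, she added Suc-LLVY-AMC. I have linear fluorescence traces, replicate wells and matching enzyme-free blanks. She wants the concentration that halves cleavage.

The usual approach is to compare cleavage with a control, and its weakness appears when that ratio is taken as evidence of PA28 or LMP7 content. Macrophage peaks can stay nearly normal without PA28, while the effect of losing LMP7 differs between labs for unknown reasons. If I were comparing cultures for loss of either protein, I would blot for both and check the assay with knockouts in our own preparation.

Here, however, every well received the same pool, and the drug was added after fractionation. The wells started with identical proteasomes, and there are no cells to build replacement cores with β5. Cleavage itself is what she wants measured, so the ordinary calculation is right and needs no composition blots.

I will fit each slope, subtract its blank, and divide by the mean corrected vehicle slope. Then I will fit the remaining activity against log concentration and read off where it reaches 50%. I will report that concentration with its uncertainty, the substrate concentration and the preincubation time.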